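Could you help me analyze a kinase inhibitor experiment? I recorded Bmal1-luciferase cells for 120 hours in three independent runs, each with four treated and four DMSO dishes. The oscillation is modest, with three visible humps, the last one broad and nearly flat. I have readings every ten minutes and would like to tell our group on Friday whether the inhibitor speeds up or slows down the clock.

That broad final hump matters. When the waveform changes, its landmarks shift by different amounts, and with only three troughs, moving the last by two hours changes the period by one. The same dishes can look significantly faster by one estimator and significantly slower by another.

Remove spikes and the first 12 hours, subtract a centered 24-hour moving average, smooth over three hours, and keep hours 24 to 96. Check separately that the DMSO dishes are rhythmic, since they supply your reference.

Then get five periods per dish. Take τ from y = A·exp(−kt)·cos(2πt/τ + φ), and take the mean spacing of peaks, of troughs, of rising mean-crossings and of falling mean-crossings. Test each treatment difference on its own, using 10,000 label permutations within runs and a Bonferroni correction.

On Friday, show all five differences. If their signs agree, give the direction and range. An effect seen by just one estimator is tentative. If significant effects conflict, tell the group that the direction is unresolved and propose a repeat with a Per2 reporter.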